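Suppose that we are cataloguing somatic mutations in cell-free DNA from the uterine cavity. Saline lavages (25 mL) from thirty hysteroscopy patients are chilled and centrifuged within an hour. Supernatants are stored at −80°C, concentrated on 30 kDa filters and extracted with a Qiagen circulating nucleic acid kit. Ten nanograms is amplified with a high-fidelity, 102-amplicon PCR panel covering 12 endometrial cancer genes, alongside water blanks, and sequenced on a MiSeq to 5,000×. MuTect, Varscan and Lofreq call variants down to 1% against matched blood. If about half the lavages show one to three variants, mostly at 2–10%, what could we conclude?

Let's count molecules first. Ten nanograms is roughly 3,000 haploid genomes, so a variant at 2–10% represents about 60–300 starting copies and 100–500 reads. Even if fragmentation leaves only a third of the templates amplifiable, we still have tens of mutant molecules.

Could our processing have created them? Filtration and column extraction can lose DNA, but they have little ability to change the same base in dozens of molecules. A polymerase error in the first cycle affects one strand among thousands, giving a few hundredths of a percent, and later errors contribute less individually. Oxidation, deamination and sequencing errors usually stay below 1% in promptly chilled, unfixed material. Troublesome sequence contexts can run higher, but they would tend to recur across patients and in blood run on the same panel. Calls near 1% deserve more caution, but artefacts are unlikely to explain our main range.

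Could the variants come from blood in the lavage? Inherited variants and sizeable blood cell clones should appear in the matched blood and be filtered out. The water blanks also cover reagent contamination.

So we can conclude that about half these patients carry real somatic mutations in endometrial cancer genes, most plausibly shed by cell clones in the uterine lining. That does not establish cancer, because benign endometrium commonly contains clones with driver mutations, and a negative lavage does not exclude smaller clones. We would next compare the calls with histology and age, and confirm key or borderline variants by digital PCR on a fresh aliquot.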